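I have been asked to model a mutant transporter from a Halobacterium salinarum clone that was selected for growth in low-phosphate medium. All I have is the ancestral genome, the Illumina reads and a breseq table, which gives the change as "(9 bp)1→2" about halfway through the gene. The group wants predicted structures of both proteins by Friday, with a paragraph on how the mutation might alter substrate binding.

Most people would add three residues and run the structure predictor, but that protein may not exist. Halobacterium has active insertion sequences that duplicate about this much target DNA, and breseq can print the duplication while omitting the element between the copies. My working assumption is therefore a transporter interrupted by roughly a kilobase.

Before modelling, I will examine the clipped reads. If the two flanks lead into opposite ends of an element, I will report probable loss of function. I will model three extra residues only if reads cross both adjacent copies into unique sequence on either side.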